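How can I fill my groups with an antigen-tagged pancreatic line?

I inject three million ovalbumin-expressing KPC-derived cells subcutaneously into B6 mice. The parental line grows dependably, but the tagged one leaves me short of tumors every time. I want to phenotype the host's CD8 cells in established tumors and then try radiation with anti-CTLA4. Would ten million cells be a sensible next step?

Ten million cells may still be rejected by the early CD8 response to ovalbumin. Stay at three million and add a single intraperitoneal injection of 200 µg depleting anti-CD8, such as clone 2.43, on day 0. That can get tumors growing in all your mice.

Removing your readout sounds perverse, but the antibody wanes while the tumor continues making antigen. Around week three, expect a rich endogenous CD8 infiltrate with exhaustion markers such as PD-1 and CD39. Verify depletion in blood after a few days and recovery weekly, using a noncompeting staining clone. Begin once the cells are back, within humane endpoints. This rests on one model in one lab, so run a small isotype-controlled pilot.

Take particular care with your therapy. A short block of the implantation response can prevent later cures by radiation plus anti-CTLA4, and restored counts are no guarantee. Beginning that combination three weeks after anti-CD8 is untested. Give undepleted mice the same treatment, then compare both responses and the residency marker CD103 on tumor-specific CD8 cells.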